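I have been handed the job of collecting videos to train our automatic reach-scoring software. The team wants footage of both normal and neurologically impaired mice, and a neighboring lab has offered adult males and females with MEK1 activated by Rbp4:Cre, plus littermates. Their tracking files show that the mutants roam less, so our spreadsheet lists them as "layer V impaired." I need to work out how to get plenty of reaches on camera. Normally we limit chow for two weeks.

Before copying our routine, I have to consider where else this Cre acts. It recombines in liver, and active MEK1 makes the liver enlarge. These mice can sicken and die on mild restriction, although the cause and frequency of death are unknown. Our 90% weight floor won't reliably protect them, especially if liver mass disguises wasting. Limiting chow for two weeks is out.

First I'll arrange liver-to-body weight ratios for a few mutants and littermates of filming age, along with a liver recombination assay.

Next I'll put sucrose pellets in the home cages for at least a week, followed by two days getting used to the chamber and two of shaping. For filming, chow comes out only 2-4 hours beforehand, and each mouse gets one 5-minute session daily, brief enough to stay interested. Food goes straight back. Controls get identical treatment.

I'll pilot two hours and go longer only if healthy animals barely reach. Females and filming beyond five days need their own pilots. I'll check body condition every day, stop fasting and call the vet if anything looks wrong, and have any dead animal necropsied.

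Inclusion will require 20 or more reaches during shaping. My score will be successful retrievals divided by attempts, so that trying less isn't mistaken for clumsiness. I'll compare attempts and exclusions across genotypes and make sure controls get better.

Finally, that spreadsheet label must become "lower spontaneous activity, possibly liver-related." The liver link is unproven, but littermates can't rule it out, and these mutants may learn to reach normally. I'll look at rotarod performance and another driver covering layer V, such as Nex:Cre. Normal results there would weaken a cortical explanation without eliminating it. If the team needs footage attributable to layer V, we need a brain-restricted manipulation, such as a locally injected Cre-dependent viral construct.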